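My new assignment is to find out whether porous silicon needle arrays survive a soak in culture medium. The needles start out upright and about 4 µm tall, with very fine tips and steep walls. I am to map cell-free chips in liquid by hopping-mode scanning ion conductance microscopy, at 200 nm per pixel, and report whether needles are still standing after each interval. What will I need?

Above all, I need a scan that can distinguish a standing needle from an empty floor. My instinct says a sharp tip will simply look fat, but bare needles like these drop out of vertical scans at 200 nm per pixel altogether. I could report complete dissolution on an intact chip.

So I will mount the pipette at about 33° above the substrate and make it hop along that same axis. For planning, 4 µm divided by sin 33° means hops above 7.3 µm. Dividing by tan 33° gives shadows of about 6 µm, so a hidden lower shaft must not count as erosion. I will see only the sides facing the pipette.

The raw needles will look like steps, and I will correct the slope and rotate before judging them. I cannot yet trust that recipe for exact heights or widths, so any claim of thinning will need electron microscopy.

I will begin with an unsoaked chip to confirm that I can see needles, then score survival from tilted scans of a fresh patch at every interval.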